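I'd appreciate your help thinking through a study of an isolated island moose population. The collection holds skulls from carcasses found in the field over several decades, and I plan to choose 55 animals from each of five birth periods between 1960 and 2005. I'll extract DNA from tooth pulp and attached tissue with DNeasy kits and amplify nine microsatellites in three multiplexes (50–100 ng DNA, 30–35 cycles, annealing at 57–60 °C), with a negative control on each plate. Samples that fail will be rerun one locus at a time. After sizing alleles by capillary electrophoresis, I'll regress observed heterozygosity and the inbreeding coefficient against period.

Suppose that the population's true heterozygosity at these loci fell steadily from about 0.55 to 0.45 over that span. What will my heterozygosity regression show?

My main concern is allelic dropout, because the oldest skulls may have the most degraded DNA, and negative controls cannot detect a missing allele. That would lower early heterozygosity and flatten the decline. To erase it, though, roughly 18% of heterozygotes in the earliest period would have to be miscalled, with almost none in the latest. Teeth protect DNA fairly well, microsatellite products are short, and 50–100 ng represents thousands of genome copies. Even if only a few percent of that is usable moose DNA, there should be enough to amplify both alleles in most samples. I would expect dropout of a few percent, shifting heterozygosity by roughly 0.01–0.02. The samples needing reruns are the ones I would genotype twice. Persistent null alleles would mostly lower all periods together.

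I also wonder whether nine loci can resolve the change. With 55 animals, each period's mean has a standard error of roughly 0.02, giving about 0.03 on the fitted total decline, comfortably below 0.10.

So I expect a negative slope, from about 0.55 to about 0.45, or roughly 0.025 per period, perhaps slightly flattened by dropout. It will probably be significant, although the five means will scatter around the line.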